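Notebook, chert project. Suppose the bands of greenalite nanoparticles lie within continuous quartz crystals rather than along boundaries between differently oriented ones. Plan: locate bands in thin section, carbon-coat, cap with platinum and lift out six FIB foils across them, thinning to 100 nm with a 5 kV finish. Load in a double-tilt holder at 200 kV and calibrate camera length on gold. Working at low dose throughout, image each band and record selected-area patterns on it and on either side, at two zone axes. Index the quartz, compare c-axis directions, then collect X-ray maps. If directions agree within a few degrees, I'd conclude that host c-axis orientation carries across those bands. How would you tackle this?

Beam damage is the first concern, because quartz amorphizes and greenalite loses structure under electron irradiation. The platinum cap and 5 kV finish limit preparation damage, while low-dose diffraction before X-ray mapping secures the orientations ahead of the heaviest exposure. Damage would also tend to erase patterns, which is unlikely to produce false agreement.

The gold calibration may not transfer exactly if specimen height or lens settings differ. However, a camera-length error scales the spot spacings without changing their angles, and any fixed pattern rotation is shared by measurements across the same foil. Bending is not necessarily shared, but over short distances it should usually fit within a tolerance of a few degrees. Separate foils need no common reference, since each contains its own comparison.

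Indexing ambiguity deserves more thought. A single quartz pattern can leave alternative orientations open, but two zone axes with known holder tilts constrain the c-axis well. Dauphiné and Brazil twins could go unnoticed, yet both preserve the c-axis direction. They, and low-angle boundaries, would undermine a claim of a flawless single crystal, but the stated conclusion concerns only c-axis continuity. Unrelated grains would rarely align so closely by chance across several foils.

Patterns taken on a band will mix quartz and greenalite, and the selected area may include some neighboring host. Greenalite's roughly 0.7 nm basal spacing helps separate the phases, while the flanking patterns establish orientation on each side independently. The images should reveal any substantial intervening grains. Continuity alone would not establish whether the quartz is primary cement or recrystallized, but that is not being claimed.

The risk of a misleading result appears low, so go ahead as planned. Agreement within a few degrees would support, with good confidence, the conclusion that host c-axis orientation carries across the sampled bands.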